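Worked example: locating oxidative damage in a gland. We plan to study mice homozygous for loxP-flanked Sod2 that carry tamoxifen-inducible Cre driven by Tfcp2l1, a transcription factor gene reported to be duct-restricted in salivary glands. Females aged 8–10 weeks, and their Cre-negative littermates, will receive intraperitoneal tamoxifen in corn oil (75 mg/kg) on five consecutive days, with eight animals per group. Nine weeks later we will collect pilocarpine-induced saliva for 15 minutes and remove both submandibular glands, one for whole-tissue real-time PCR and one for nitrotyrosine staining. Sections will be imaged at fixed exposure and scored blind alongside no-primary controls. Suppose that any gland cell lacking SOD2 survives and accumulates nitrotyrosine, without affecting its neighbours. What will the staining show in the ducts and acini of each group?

Let's follow a duct cell. It expresses Cre from Tfcp2l1, and five daily tamoxifen doses give it repeated chances to delete both Sod2 copies. Its existing enzyme decays over days to weeks, mitochondrial superoxide rises, and reaction with nitric oxide leads to protein nitration. The deletion is permanent and, by our premise, the cell survives, so it or its daughters remain at nine weeks. Fifteen minutes of pilocarpine stimulation will not erase that stable modification, and controls receive it too.

Could our cell escape deletion? Some will, making staining patchy, but most would have to escape to hide the pattern, which is unlikely with this regimen.

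Could we find deleted acinar cells? They would need to express the driver or descend from ducts. The driver is reported to be duct-restricted, and uninjured adult acini renew mainly from other acinar cells, so either contribution should be small.

We therefore expect increased, possibly mosaic, nitrotyrosine in the ducts of Cre-positive mice, with their acini at control levels. Both compartments should show baseline staining in Cre-negative mice. We compare duct with duct, since these mitochondria-rich cells may have a higher baseline, and expect only a partial fall in whole-gland Sod2 RNA.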